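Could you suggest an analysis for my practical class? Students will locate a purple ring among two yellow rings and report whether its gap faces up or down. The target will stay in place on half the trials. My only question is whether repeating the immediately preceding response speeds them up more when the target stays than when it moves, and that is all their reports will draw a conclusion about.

Compare each trial with its predecessor. Using consecutive correct trials, calculate each student's mean response-switch time minus mean response-repeat time, once for stationary targets and once for moved targets.

This comparison misleads when it is used to declare response priming as a whole position-specific, since in such displays responses from two or more trials earlier give some benefit at other positions. Your question and conclusion concern only the immediately preceding response, so it measures just what you need. Run a paired test on the two benefits, and report their difference with its confidence interval.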